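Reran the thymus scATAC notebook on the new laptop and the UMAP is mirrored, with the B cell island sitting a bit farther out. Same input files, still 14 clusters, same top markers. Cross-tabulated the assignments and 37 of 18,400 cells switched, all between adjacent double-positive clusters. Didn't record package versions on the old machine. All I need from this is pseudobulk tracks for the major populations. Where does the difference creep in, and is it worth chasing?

It isn't worth chasing. UMAP orientation is arbitrary, distances between islands aren't reliable measurements, and 37 of 18,400 cells is 0.2%. Those cells sit on boundaries within the double-positive continuum, where tiny numerical differences can tip an assignment.

The difference can enter at three points.

1. The SVD behind LSI is approximate, and its component signs are arbitrary. A different linear algebra library or package version can flip signs and slightly change values.
2. Approximate neighbor searches and clustering depend on those values, seeds and package defaults. A few changed graph edges would account for your switched cells.
3. UMAP has its own initialization and stochastic optimization, which can mirror the layout and move an island. In a standard workflow, it doesn't feed into clustering or tracks.

Without the old versions you probably can't identify which was responsible, and you don't need to. Pseudobulk tracks depend on the fragments, the barcode groups and the export settings. If you merge the double-positive clusters into one population, all 37 switches disappear and the groups are identical between runs.

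Go ahead with the new run. Assign population names from markers or your cross-tabulation, because cluster numbers can change even when membership doesn't, and a hard-coded renaming step could silently mislabel a track. Export bigWigs with the same bin size and normalization for every population, using getGroupBW in ArchR, or SplitFragments in Signac followed by your usual coverage tool. A glance at Cd4, Cd8a and Cd79a, or their human equivalents, will confirm the names.

Save the barcode-to-population table alongside the tracks, set a seed, and record the environment with renv::snapshot() or a conda export. That table lets you rebuild the tracks on any machine without reclustering.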